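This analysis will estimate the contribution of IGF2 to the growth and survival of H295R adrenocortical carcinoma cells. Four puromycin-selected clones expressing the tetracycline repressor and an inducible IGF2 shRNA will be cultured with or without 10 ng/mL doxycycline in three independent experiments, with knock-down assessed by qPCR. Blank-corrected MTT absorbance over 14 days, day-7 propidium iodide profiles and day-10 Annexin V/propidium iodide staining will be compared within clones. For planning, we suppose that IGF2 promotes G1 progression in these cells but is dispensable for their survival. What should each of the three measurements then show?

Doxycycline could itself slow growth, but 10 ng/mL is about 20 nM, roughly a hundredfold below the microgram-per-millilitre levels that typically disturb mitochondria and proliferation. It is an unlikely explanation for any substantial effect. Its persistence matters more: with a half-life in medium of roughly one to two days, it needs replenishing at ordinary feeds, with qPCR confirming sustained knock-down.

Existing IGF2 will take a few days to decline, comfortably before day 7. Assuming a doubling time of roughly three days, controls would expand about 25-fold in 14 days, against about sevenfold if knock-down lengthened it to five days. Sparse seeding accommodates this, whereas confluence or MTT saturation would narrow the late gap.

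MTT absorbance should therefore rise in both conditions but more slowly with doxycycline, with the curves separating after the first few days. Day-7 profiles should show a larger G0/G1 fraction and a smaller S-phase fraction, without an increased sub-G1 population. Day-10 staining should show similarly low early and late apoptotic fractions in both conditions. Seen across the four clones, this pattern would indicate slower proliferation with survival preserved.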